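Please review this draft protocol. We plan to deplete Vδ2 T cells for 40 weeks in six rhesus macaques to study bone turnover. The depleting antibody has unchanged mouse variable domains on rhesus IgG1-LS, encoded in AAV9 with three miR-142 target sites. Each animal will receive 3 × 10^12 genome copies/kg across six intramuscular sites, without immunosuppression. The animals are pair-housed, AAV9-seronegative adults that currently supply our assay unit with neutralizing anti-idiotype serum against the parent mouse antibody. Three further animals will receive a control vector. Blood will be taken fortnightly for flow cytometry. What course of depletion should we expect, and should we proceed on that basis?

Your delivery scheme is reasonable. Seronegative animals should permit AAV9 transduction, and this intramuscular dose could plausibly yield serum antibody in the range of a few to tens of micrograms per millilitre over several weeks. That would ordinarily be ample for a population as small as Vδ2 cells. Fortnightly sampling is adequate for a 40-week course, and vector shed to a cage mate should be far below an effective dose.

The difficulty is that these animals already make neutralizing anti-idiotype antibody against the parent mouse antibody. The idiotype resides in the variable domains, which you have kept unchanged, so their serum should neutralize your product too. Rhesus constant regions do not remove those epitopes, and the LS substitution extends the life of free antibody without protecting its binding site.

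Could expression outrun that response? Deliberately immunized animals commonly carry tens to hundreds of micrograms per millilitre of specific antibody. I don't know your titres, but that would match or exceed the likely expression plateau, and the first small amounts secreted would meet a large excess. Even if titres have waned, memory B cells can respond within about a week, while vector expression takes several weeks to peak. The miR-142 sites reduce expression in antigen-presenting cells, but they cannot remove existing antibody or prevent uptake of protein secreted by muscle. Continued production is therefore more likely to boost the response, with possible immune complex disease and injury to transduced muscle. Any resulting inflammation could itself alter bone turnover, and the control vector would not reproduce it.

You should expect little or no depletion, or at most a brief dip followed by recovery, and I would not proceed with these animals. Use AAV9-seronegative macaques that have never been exposed to this antibody and test negative for antibodies against it. Because mouse variable domains can also provoke a new response, establish durable depletion in a small pilot before committing the full cohort.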